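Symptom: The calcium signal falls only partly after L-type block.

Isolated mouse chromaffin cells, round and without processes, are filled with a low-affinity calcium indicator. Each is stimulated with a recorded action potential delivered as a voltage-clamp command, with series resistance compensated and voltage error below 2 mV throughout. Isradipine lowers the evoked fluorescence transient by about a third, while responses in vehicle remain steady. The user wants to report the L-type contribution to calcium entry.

The usual estimate is 1 − drug/control, and its weakness is that it assumes the same voltage waveform in both conditions. A freely firing membrane can break that assumption. In proximal apical dendrites of mouse layer-5 pyramidal neurons, ML218 plus NNC 55-0396 lowers the spike, so some of the lost calcium probably belongs to channels other than the T-type targets. N-type block there removes BK potassium channel activation, broadening the spike enough to increase calcium. Reports differ between laboratories, so anyone using unclamped spikes should check the local waveform under each drug, and retest with BK already blocked if calcium rises or the spike widens early.

Here, however, the action potential is a command imposed on a compact, well-clamped cell. Even if isradipine reduces a calcium-activated potassium current, the amplifier maintains the spike's height and width. The remaining calcium channels experience the same voltage as before, and the ordinary calculation applies.

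1. Subtract background fluorescence and express each transient as ΔF/F, using its own prestimulus baseline.

2. Average the control sweeps for each cell. Separately average the sweeps collected after the isradipine effect has levelled off.

3. Measure both amplitudes in the same time window. The steady vehicle responses indicate that no rundown correction is needed.

4. Calculate 1 − (amplitude in isradipine)/(control amplitude) for each cell, then give the mean, its uncertainty and the number of cells.

5. State the drug concentration, holding potential and command waveform. As with any dihydropyridine, the concentration should be selective and sufficient to block L-type channels at that holding potential.

Report that L-type channels supply roughly a third of the calcium signal evoked by this waveform. A partial reduction is expected because chromaffin cells also express other calcium channel subtypes. Neither voltage imaging nor a repeat under BK block is needed for this conclusion.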